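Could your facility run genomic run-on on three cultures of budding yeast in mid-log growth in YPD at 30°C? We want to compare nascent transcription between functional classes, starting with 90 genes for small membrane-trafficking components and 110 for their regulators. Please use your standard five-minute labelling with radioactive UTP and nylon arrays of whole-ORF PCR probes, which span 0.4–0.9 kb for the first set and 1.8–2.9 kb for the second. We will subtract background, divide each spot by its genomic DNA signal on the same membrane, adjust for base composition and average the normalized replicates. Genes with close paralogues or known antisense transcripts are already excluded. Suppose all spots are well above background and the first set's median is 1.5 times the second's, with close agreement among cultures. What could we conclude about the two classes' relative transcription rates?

With every spot well above background and three cultures agreeing, noise would be an unlikely source of your 1.5-fold difference. Your exclusions deal with the main routes by which another transcript could contribute to a spot, and the composition adjustment covers unequal incorporation of labelled U. Dividing by genomic DNA corrects for the amount of probe and for a longer probe offering more sequence to hybridize.

That division leaves something uncorrected, though. Genomic DNA represents an ORF evenly, while run-on label lies only where polymerases travel during the reaction, typically a few hundred nucleotides beyond where they were caught. That distance is a large part of a 0.4 kb gene and a small part of a 2.9 kb one. Any excess of active polymerases near the start will dominate a short probe but be diluted along a long one. Label carried beyond the end of the ORF also matters more for short genes, in the opposite direction. There is no reason these effects should cancel.

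Your two sets do not overlap in length at all, so any such bias would pass directly into the class comparison. Purely as an illustration, suppose every gene initiated equally often, but its first 500 bases carried twice the label per base of the remainder. A 0.65 kb ORF would average about 1.8 units and a 2.3 kb ORF about 1.2. That gives nearly your whole difference, and it would recur in every culture. I cannot tell you that our bias is that large, but these 200 spots could not separate it from a difference between the classes.

We can run the cultures as you propose, but I would quantify the whole array and compare each class with unrelated genes of matching length. If your components stand higher against their peers than the regulators do against theirs, you would have evidence of a class difference beyond length. From the two medians alone, you could conclude that normalized signal is higher, while relative transcription rates would remain unresolved.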